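In capture selection, a short tethered strand holds each RNA until a ligand releases it. An RNA that tucks its docking sequence inside its own fold barely attaches, and goes out with the wash. The strongest switch in the library can stay rare through every round.

In reptile parasite surveys, primers designed for Hepatozoon amplify certain relatives better. An animal carrying both can give a clean sequence of the relative alone. Testing more animals with those primers simply adds more undercounted infections.

Both procedures lose things according to sequence, and enlarging the experiment preserves the bias.

**Exercise**

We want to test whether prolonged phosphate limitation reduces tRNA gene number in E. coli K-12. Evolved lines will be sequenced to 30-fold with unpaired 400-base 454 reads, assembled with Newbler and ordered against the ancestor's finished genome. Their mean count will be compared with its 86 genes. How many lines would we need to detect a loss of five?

**Solution**

Only the evolved lines pass through the selective step, which here is assembly. Genes in repeats longer than a read correspond to the washed-out RNAs and the masked parasite. Every line will read low, so adding lines would only strengthen a false conclusion of gene loss.

No sample size rescues this comparison. Even unchanged K-12 gives about 46 genes by this route, and greater coverage makes no useful difference. Arrays that break contigs tend to be missing altogether, without a representative copy, and so are most tRNAs in rRNA operons. Real deletions there would be invisible.

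For the recoverable genes, process several ancestral samples identically, and use their baseline and spread to choose the number of lines. To test the full complement, sequence ancestor and descendants with reads that span the repeats.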